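Antibody added to stimulated endothelial cells is meant to mark where they release von Willebrand factor. It also traps that cargo. Disrupt actin as well, and many more granules fuse with already-fused ones, probably because membrane retrieval stalls. The drug gets the credit, though alone it does little. Binding something in order to see it can obstruct it.

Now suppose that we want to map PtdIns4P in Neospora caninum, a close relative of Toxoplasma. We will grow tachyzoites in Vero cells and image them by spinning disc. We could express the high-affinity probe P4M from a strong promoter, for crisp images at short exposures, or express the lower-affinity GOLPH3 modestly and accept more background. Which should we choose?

Notice that the crisp image comes from gripping a molecule the cell is using, and whatever is held may be unable to do its job. P4M is our antibody, and the lipid is what it traps. We might therefore publish a traffic jam as a normal compartment, and here it may take no drug to cause one.

In Toxoplasma, abundant P4M alone produces a bright apical spot that resembles the Golgi. It is really a cluster of small vesicles carrying dense granule cargo, probably caused by lipid sequestration, and growth stays normal. For Neospora that remains a suspicion, so choose GOLPH3 and test it. Stain a dense granule protein in expressing and probe-free parasites, score granules as dispersed, clustered or absent, and use only brightness levels at which the two agree.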